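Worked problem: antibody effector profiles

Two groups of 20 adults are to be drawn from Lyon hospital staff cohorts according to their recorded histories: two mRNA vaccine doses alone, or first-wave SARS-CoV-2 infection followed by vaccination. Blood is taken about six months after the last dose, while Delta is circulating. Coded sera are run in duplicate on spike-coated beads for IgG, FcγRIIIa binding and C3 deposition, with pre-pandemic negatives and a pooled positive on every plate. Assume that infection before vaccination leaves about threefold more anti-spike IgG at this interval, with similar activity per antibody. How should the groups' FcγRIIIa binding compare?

FcγRIIIa binding on spike-coated beads depends on how much IgG is captured and how well its Fc engages the receptor. With similar activity per antibody, the threefold difference in IgG should carry through to receptor binding.

Unrecorded infections could boost some vaccine-only participants and narrow the gap. Erasing it would take a substantial fraction of that group, whereas six months of exposure among vaccinated staff before Omicron would plausibly produce, as a rough estimate, zero to two cases among 20. That could create a high outlier but would barely move the median. Anti-nucleocapsid testing would flag many such cases.

Bead saturation could also compress the difference, but only if sera were read near the plateau, which a short dilution series readily avoids.

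The previously infected, vaccinated group should therefore show higher FcγRIIIa binding, roughly threefold within the proportional range of the assay, with some overlap between individuals. The raw fluorescence ratio may differ because receptor binding depends on antibody density. After adjustment for anti-spike IgG, the groups should look similar, so the advantage reflects more antibody rather than greater potency per antibody.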